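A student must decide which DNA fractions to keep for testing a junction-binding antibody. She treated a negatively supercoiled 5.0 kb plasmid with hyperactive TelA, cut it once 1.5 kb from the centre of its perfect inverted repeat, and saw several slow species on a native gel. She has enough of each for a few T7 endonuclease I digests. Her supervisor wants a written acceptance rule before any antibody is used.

Question 1. Which digest products should the rule require?

It should require the individual arms. First measure from the repeat centre to each end, giving a = 1.5 kb and b = 3.5 kb. Mark these as the likely main bands, with the shorter staining more faintly because the two are equimolar. Then mark a + b = 5.0 kb, 2a = 3.0 kb and 2b = 7.0 kb as secondary. The doubled lengths indicate that like arms were joined.

A rule based on the usual two opposing cuts would require those secondary products and could reject her best fractions. Junctions made by hyperactive TelA at perfect inverted repeats mostly behave as if all four strands were cleaved, even in a brief, mild digest.

Question 2. What must she run before accepting a fraction?

She should purify and digest each slow species separately, because leftover substrate conceals the 5.0 kb product. Each needs a matching sample without nuclease, since normal telomere resolution also generates 1.5 and 3.5 kb pieces. She must also digest unreacted linear plasmid to see whether the site itself is cut. With clean controls, she can keep fractions that convert into arms as consistent with real junctions. The slowest material should be stored separately because it may contain multimers with several junctions. It can yield more paired arms, though single arms should still predominate.

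Question 3. Can she also label the fractions by pairing orientation?

She cannot do so from single arms, which retain no record of their partners. She should try a time course with less enzyme to seek two-arm products. Central asymmetry is no guarantee: one changed position makes little difference, while the same site with three changes can give either outcome. She would need to digest her mutant's symmetric and asymmetric junctions under identical conditions. The evidence is qualitative and comes from one system in one laboratory, with overdigestion still a possible explanation.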